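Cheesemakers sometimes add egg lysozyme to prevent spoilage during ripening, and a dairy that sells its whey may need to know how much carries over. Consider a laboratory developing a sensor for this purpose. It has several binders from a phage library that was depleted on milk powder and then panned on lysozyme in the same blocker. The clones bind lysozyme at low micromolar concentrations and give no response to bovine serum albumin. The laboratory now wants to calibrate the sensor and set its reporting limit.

A calibration made in buffer transfers to whey only if the binder distinguishes lysozyme from whey proteins. The chief concern is α-lactalbumin, which shares lysozyme's fold and occurs in whey at roughly a gram per litre. It is easily left off a control panel because the library was depleted on milk. However, such depletion can leave clones that bind it as tightly as the target, even when they ignore serum albumin. A sensor built from one would respond largely to α-lactalbumin.

Selectivity must therefore be measured before calibration. Begin by listing the proteins of every blocker and identifying target relatives by both structure and sequence. Compare phage ELISA signals from target and blocker-only wells for each round, treating high background as a possible sign of cross-reaction.

Give first place in the panel to purified bovine α-lactalbumin, and record whether the preparation is calcium-depleted. Titrate each binder against it and against lysozyme in twofold steps from about 0.08 to 10 µM, adding lower concentrations if responses saturate. Retain serum albumin as the unrelated control, add cytochrome c as a charge match where space permits, and test both at the top concentration. Run the unselected scaffold against all of them.

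Using one assay orientation and fitting model, calculate:

Selectivity = Kd(α-lactalbumin)/Kd(lysozyme)

A value near one indicates no discrimination, and even a tenfold preference is inadequate when the homologue is in hundredfold excess. Any Kd above the tested range is approximate. Binding confined to the two relatives, with a negative parent, suggests a shared epitope, whereas responses to unrelated proteins suggest stickiness. Oligomeric binders on dense surfaces yield apparent affinities, so confirm the result in the sensor's own format.

Depletion is known to be fallible, but its failure rate is not established, and each clone needs its own test. If none is selective enough, change blocker, counter-select with purified α-lactalbumin and measure again. Once a clone passes, set the reporting limit using lysozyme-free whey spiked with known amounts of lysozyme.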